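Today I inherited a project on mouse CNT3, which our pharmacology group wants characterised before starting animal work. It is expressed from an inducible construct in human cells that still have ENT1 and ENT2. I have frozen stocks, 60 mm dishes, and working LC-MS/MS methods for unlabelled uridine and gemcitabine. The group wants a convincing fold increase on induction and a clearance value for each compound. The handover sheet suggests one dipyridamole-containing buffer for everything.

I will choose the inhibitor separately for each compound from measured ratios, starting with 50 nM nitrobenzylthioinosine (NBMPR) for uridine. The mass spectrometer sees the cells' own uridine as well as mine. Dipyridamole can about double the induced signal yet almost quadruple the control, which halves the ratio. Blocked exit might explain this, but that remains untested. Gemcitabine has no endogenous pool, and dipyridamole may suit it best.

1. I will make buffer with 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄.
2. I will grow induced and uninduced cells on polyornithine-coated dishes, allocating triplicates to no inhibitor, 50 nM NBMPR, and 5 µM dipyridamole. Every condition gets its own substrate-free blanks.
3. After at least 20 minutes in 4 mL buffer at 37 °C, I will switch to 2 mL warm buffer containing the assigned inhibitor and substrate. Uridine will be 10 µM for 10 minutes, and gemcitabine 1 µM for 5 minutes.
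4. I will wash four times with 4 mL ice-cold buffer, lyse in 1 mL methanol, and measure protein in parallel dishes.
5. I will inspect the blanks for an inhibitor-dependent rise, which would suggest endogenous retention. I will not subtract them for ratios, since they can be half the uninduced signal.
6. For each compound's fold test, I will keep the condition with the highest induced/uninduced ratio.
7. Once a time course confirms linear uptake, I will calculate clearance as (induced rate − uninduced rate)/substrate concentration. Rates in pmol/min/mg divided by µM give µL/min/mg.

These expectations come from only one cell system, so my comparison takes priority over them. Acceptance limits will come from batches I know are working.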